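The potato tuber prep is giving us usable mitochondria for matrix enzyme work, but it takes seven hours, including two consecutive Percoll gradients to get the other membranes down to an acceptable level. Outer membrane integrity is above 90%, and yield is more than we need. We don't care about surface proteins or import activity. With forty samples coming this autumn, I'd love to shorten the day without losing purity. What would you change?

I'd drop the second gradient and trade your spare yield for purity, which should save 60 to 90 minutes.

Clean up the crude pellet first: resuspend it, clear at 1,500 g for 5 minutes, repellet at 12,000 g for 10, and discard the fluffy layer. Load half your usual amount onto 28% Percoll in 0.3 M sucrose buffer, spin at 40,000 g for 35 minutes, and collect only the band's centre.

Compare both methods on one split homogenate, checking catalase for peroxisomes and carotenoids for plastid membranes against fumarase, alongside your usual markers. If purity slips, try a single 18/23/40% step gradient. Or pilot 10 minutes of proteinase K before loading, stopped with PMSF. Though unproven in potato, it may release attached light membranes so mitochondria band lower. Add a 50% cushion and recheck integrity and activity.

If your enzymes tolerate freezing, snap-freeze aliquots and assay in batches, measuring membrane integrity beforehand.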